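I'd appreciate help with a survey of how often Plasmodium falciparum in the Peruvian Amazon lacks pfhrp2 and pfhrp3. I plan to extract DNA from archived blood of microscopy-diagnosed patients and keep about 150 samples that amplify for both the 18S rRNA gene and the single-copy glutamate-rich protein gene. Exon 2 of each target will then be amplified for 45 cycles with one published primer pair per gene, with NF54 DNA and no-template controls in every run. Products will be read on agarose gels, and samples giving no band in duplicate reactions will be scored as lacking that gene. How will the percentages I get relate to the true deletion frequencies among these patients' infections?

Your percentages should be close to the true frequencies of infections lacking each gene, with sampling uncertainty of up to roughly eight percentage points either way (95% confidence) for 150 samples.

The main cause of false deletions is scarce or degraded DNA. Requiring the single-copy glutamate-rich protein gene to amplify largely removes those samples, and duplicate reactions guard against chance failure.

Could variation under a primer make an intact gene look absent? It would generally take several mismatches, or one at the 3′ end, in a sizeable share of the parasites. These genes vary mostly in their internal repeats, while the usual primers sit in the more conserved flanks. Variation therefore tends to change band size, and over 45 cycles an occasional mismatch usually still gives a product. Any error should be small beside the tens of percent at which deletions occur in the Peruvian Amazon.

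Count bands of varying size as positive, and report pfhrp2, pfhrp3 and double deletions separately, each as the proportion of infections with no detectable copy.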